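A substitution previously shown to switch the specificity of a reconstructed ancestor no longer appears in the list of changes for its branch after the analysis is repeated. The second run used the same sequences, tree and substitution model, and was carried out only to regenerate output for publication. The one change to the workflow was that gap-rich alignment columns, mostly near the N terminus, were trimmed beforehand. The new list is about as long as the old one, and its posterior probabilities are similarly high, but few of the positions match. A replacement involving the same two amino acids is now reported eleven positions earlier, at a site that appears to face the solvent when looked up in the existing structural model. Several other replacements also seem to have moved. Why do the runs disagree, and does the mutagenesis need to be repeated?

The runs almost certainly disagree because trimming renumbered the alignment. Removing eleven columns ahead of your site would make the same replacement appear eleven positions earlier, and would shift the other replacements too. The structural model still uses the old numbering, so looking up the new number lands on an unrelated residue, which happens to face the solvent. The mutagenesis should not need repeating.

To confirm this, align the old and new ancestral sequences and check that the replacement has the same flanking residues in both. Then map each retained column back to the untrimmed alignment, using the trimming program's record of kept columns (the -colnumbering option in trimAl, for example), and from there to residue numbers in the ungapped ancestor and the model. Do not simply add eleven throughout, because the offset grows after each removed block. Once converted, the two lists should largely coincide.

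A few real differences may remain. Replacements in deleted columns will be absent, and weakly supported sites can flip if branch lengths or rate parameters were estimated again. If your site still fails to match, check that it survived trimming and that you are comparing the same two nodes, identified by their descendants, then inspect its posterior probabilities in both runs. New experiments are warranted only if the ancestral state has really changed there, or at another site likely to affect specificity. You would then test the substitution in that alternative ancestor.

For publication, the simplest course is to regenerate the output from the untrimmed alignment, since that is the analysis your constructs came from, and mention the trimmed run as a robustness check. Use one reference numbering throughout the text, figures and model, and supply the column mapping as a supplementary file. Take any sequences you deposit or order from the full-length reconstruction, because the trimmed ancestors may be missing real residues.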